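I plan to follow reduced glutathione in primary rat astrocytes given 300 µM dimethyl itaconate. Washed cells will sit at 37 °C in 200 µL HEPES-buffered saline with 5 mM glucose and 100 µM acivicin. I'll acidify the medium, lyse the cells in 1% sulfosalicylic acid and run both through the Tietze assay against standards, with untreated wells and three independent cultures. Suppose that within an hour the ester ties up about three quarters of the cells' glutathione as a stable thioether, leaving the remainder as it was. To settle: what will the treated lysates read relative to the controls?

The Tietze assay measures total glutathione, because glutathione reductase recycles the disulfide, so it is not strictly a measure of the reduced form. That would conceal a loss caused by oxidation, but here the loss is to a thioether. This adduct has no free thiol to react with DTNB, the reductase cannot cleave it, and it should remain intact in sulfosalicylic acid. Disulfide normally makes up only around one percent of the astrocyte pool, too little to alter the comparison. The unreacted remainder will cycle normally.

The treated lysates should therefore read about 25% of the controls at one hour, closely reflecting the true fall in reduced glutathione.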